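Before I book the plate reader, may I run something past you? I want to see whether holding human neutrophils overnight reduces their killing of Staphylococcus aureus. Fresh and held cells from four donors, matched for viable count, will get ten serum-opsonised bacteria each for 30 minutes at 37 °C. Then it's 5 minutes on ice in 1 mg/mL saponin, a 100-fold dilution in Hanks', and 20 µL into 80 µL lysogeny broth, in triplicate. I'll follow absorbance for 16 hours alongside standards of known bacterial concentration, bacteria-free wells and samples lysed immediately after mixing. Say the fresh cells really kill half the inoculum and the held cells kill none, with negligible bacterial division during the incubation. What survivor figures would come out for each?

You should get about 50% survivors with the fresh cells and about 100% with the held cells, each relative to its immediately lysed sample. That is roughly five and ten viable bacteria per neutrophil originally added.

The assay works because the time taken to reach a chosen absorbance depends on the logarithm of the starting number. Halving the survivors delays the curve by one doubling, roughly half an hour for S. aureus in broth at 37 °C, and your standards convert that delay into a count. The held-cell curves should overlie their time-zero curves, with the fresh-cell curves running one doubling behind theirs. All will reach a similar plateau, so use the threshold time and read every five to ten minutes.

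Could the saponin hurt the bacteria and make survival look lower? It lyses cells mainly by binding membrane cholesterol, which S. aureus doesn't make, and five minutes on ice is a mild exposure. You then dilute it 100-fold and another fivefold, leaving about 2 µg/mL in the well, far too little to be expected to slow growth. Your immediately lysed samples also get the same treatment, so any small general effect would cancel in the ratio.

Since you lyse the whole mixture, both ingested and free survivors are counted, and with negligible division there is no growth to mask the killing. Go ahead and book the reader.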